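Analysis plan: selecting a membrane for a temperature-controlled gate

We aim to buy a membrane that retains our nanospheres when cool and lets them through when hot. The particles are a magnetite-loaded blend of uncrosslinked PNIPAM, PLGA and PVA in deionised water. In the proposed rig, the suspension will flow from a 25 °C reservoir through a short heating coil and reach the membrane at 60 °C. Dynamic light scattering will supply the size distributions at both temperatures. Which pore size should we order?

The pore choice depends on the gap between the cold and hot distributions, and that gap depends on heating rate. These particles stay larger when they cross the transition near 32 °C slowly. At 0.1 °C/min they scarcely contract, even when a direct jump would roughly halve their diameter. A conventional scan with many holds could therefore suggest that no membrane can separate the two states.

The sizing will be done as follows.

1. Record the distribution at 25 °C, using the concentration intended for the rig and keeping it constant between runs.
2. Heat to 60 °C without stopping, equilibrate for 30 seconds and record the distribution again. About 13 °C/min is suitable in water. Report the rate attained.
3. Bring the sample back to 25 °C and verify that the first distribution returns, since the gate must be reusable.
4. Compare cold and hot distributions under the same named weighting. Free chains become globules on heating, so intensity and volume results can disagree even about the direction of change.
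5. On a separate aliquot, step from 30 to 36 °C one degree at a time. This locates the transition, which the reservoir must stay below and the coil must carry the suspension through quickly.

The hot distribution belongs to the rate that produced it and cannot be treated as a fixed property at 60 °C. We will therefore calculate the coil's heating rate and, if it differs from the one used for sizing, match the two before choosing. For the same reason, the rig will be hot before suspension enters it. Warming a filled rig gradually would leave the particles large.

We will order membranes for filtration testing with pores between the cold distribution and the hot distribution obtained by direct heating at the operating rate.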